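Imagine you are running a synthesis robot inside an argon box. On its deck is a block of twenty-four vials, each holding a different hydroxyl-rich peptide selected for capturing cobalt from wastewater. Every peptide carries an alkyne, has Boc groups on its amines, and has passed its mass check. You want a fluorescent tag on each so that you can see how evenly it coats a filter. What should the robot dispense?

Most people would choose dye azide, a little copper and ascorbate, trusting the Boc groups to keep the peptides out of the way. They could get vial after vial of untouched alkyne. Remember that you picked these molecules because they bind a transition metal. Their hydroxyls and amides are still there, and at ten mole percent catalyst, each copper faces ten peptides that might hold it.

So give the copper a ligand on the very first run. That is the decision that matters most. Have the robot make each peptide about 8 millimolar in DMF, with two equivalents of azide. Separately, mix copper(I) iodide with 2,2′-bipyridine. Deliver 0.2 equivalents of each, followed by 0.4 of sodium ascorbate, and regard those amounts as an opening guess.

Wait two hours at room temperature, then sample for LC-MS. Warm the sluggish vials to 60 degrees Celsius. Add the azide's mass to each peptide's mass, and search for the corresponding singly and doubly charged ions. You should also see the alkyne shrinking and the new peak absorbing like the dye.

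What if a vial stays stuck? React your azide with a simple alkyne, once alone and once with that peptide. If the peptide stops the reaction, suspect trapped catalyst, and try more complex or switch to THPTA or TBTA. If neither works, look at your reagents and your argon.

Send confirmed products through C18, running 10 to 90 percent acetonitrile in water with 0.1 percent TFA. Strip the Boc groups with one part concentrated hydrochloric acid to three parts isopropanol for two hours at room temperature, and purify once more.

Now, this advice has a narrow basis, and labs disagree. Trapping is only the likely explanation, since bipyridine may also stabilize copper(I) or speed catalysis. Include a few duplicates without ligand and find out what your own peptides need.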